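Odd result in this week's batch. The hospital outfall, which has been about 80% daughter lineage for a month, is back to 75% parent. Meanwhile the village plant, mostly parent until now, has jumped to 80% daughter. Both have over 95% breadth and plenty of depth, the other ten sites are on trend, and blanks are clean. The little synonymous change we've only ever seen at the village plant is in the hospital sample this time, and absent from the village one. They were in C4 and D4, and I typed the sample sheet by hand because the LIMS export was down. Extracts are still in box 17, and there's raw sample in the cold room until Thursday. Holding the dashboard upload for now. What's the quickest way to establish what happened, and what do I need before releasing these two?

This is almost certainly a swap, given that the village marker moved along with the proportions. Compare the typed sheet's C4 and D4 names and indexes with the bench plate map and index layout. If those records show a typing error, correct it and rerun the analysis. That documented error, a second person's check and the marker back in the village sample are enough to release, if your SOP allows.

If the sheet is right, the tubes or wells were probably switched. Check the labels and positions in box 17, then retest both extracts alongside fresh extractions from raw sample. Use a discriminating RT-PCR if you have one, or resequence with new indexes in separated wells. Set aside raw aliquots today so Thursday isn't a deadline.

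If the stored extracts come back on trend, the swap happened during plating or library preparation. If only the fresh ones do, it happened during concentration or extraction. Either way, release the verified repeat results. If both remain reversed, check bottle labels and custody records and resample, withholding these two rather than relabeling on genotype alone.

The other ten can go up once their sheet entries are checked. Log the incident, and check whether the two viral load results share the mix-up.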